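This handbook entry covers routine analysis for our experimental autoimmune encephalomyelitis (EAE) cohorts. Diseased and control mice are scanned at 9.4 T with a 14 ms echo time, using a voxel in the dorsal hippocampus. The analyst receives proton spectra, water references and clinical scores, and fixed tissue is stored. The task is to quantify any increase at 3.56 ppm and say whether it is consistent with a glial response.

1. Confirm the voxel location, because it determines the assignment. In mouse lumbar cord grey matter, abundant glycine appears to dominate this peak and can be mistaken for myo-inositol. These voxels are hippocampal, where glycine is low, so the usual myo-inositol assignment applies.
2. Discard spectra that fail the normal brain linewidth limit, because broad lines make neighbouring signals harder to distinguish.
3. Fit with the standard sequence-matched brain basis out to 4.2 ppm, so that myo-inositol's 4.06 ppm resonance contributes. No extra scans are needed to establish the assignment.
4. Keep estimates with Cramér-Rao bounds up to about 15%, and record the number kept in each group, because uneven exclusions can distort a comparison.
5. Check creatine against water before comparing myo-inositol/creatine, because a falling denominator would imitate an increase.
6. Report a rise across myo-inositol's resonances as increased myo-inositol, consistent with gliosis. The marker is indirect, so stain the stored tissue for astrocytes and microglia if the report must demonstrate a cellular change.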